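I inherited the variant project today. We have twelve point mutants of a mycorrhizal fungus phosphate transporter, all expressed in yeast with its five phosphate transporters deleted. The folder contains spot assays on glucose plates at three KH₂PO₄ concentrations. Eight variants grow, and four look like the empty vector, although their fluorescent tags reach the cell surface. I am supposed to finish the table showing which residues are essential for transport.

What does a blank spot tell me? Only that the variant couldn't deliver enough phosphorus to build a colony. A dead protein and a badly weakened one could both fail that test, and my table needs to separate them.

I should cover part of the demand another way. Glycerol-3-phosphate (G3P) at 1 mM keeps this strain growing, so I'll preculture with it, wash, and withhold all phosphorus for four hours. Then I'll spot dilutions on two sets of plates spanning 0, 0.1, 1 and 10 mM phosphate, one plain and one with 1 mM G3P. The plain set gets up to six days, and the supplemented set about three.

The empty vector will grow too, so it belongs on every plate, beside the unmutated transporter and wild-type yeast. If a variant beats it only on G3P, and that lead depends on phosphate, I'll write "probable residual activity." If both sets are negative, I'll write "none detected."

This approach has been tried on few proteins, so I'll check those four by radiolabeled uptake before calling any residue essential.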